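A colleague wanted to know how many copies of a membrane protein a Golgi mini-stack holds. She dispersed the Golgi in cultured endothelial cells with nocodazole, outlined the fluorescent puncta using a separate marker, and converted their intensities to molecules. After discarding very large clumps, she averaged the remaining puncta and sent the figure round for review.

This average could be about 1.5 times too high, because around half of such puncta may be paired mini-stacks small enough to pass her filter. She should measure each punctum's length L, assign it n = max(1, round(L/l)) stacks, and report Σ molecules / Σ n per cell, together with the paired fraction. The single-stack length l is roughly 0.6 μm, but needs local calibration that allows for blur. Laboratories disagree on pairing, so she should verify it in a subset by electron or super-resolution microscopy.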